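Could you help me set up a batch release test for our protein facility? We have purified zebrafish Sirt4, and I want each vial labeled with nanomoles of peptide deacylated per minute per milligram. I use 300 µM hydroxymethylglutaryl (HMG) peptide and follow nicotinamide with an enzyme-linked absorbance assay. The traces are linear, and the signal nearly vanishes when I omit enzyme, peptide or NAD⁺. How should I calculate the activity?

Nicotinamide release counts NAD⁺ cleavage whether or not the peptide loses its acyl group. HMG peptide can stimulate Sirt4 to hydrolyze NAD⁺ without deacylation, and that side reaction passes all your omission controls. Your label could overstate activity about 2.5-fold, although that estimate is tentative and needs testing with your enzyme.

Measure deacylated peptide by LC-MS against standards, matching the absorbance assay's conditions and interval. Calculate f = product / blank-corrected nicotinamide, then label vials with f times the nicotinamide-based specific activity. Include the acetylated peptide, which should give f close to 1.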